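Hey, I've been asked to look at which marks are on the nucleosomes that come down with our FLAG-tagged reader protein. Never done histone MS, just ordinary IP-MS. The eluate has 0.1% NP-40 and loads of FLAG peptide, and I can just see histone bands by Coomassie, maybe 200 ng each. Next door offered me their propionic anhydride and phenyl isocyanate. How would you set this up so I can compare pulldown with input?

I'd take the reagents and derivatize in gel. The gel removes both NP-40 and FLAG peptide, and 200 ng per histone is enough. Practice on input first.

- Prepare at least three independent pulldowns from mostly mononucleosomal chromatin, with 5 to 10 mM sodium butyrate to preserve acetylation. Include an untagged control.
- Run each beside its own input on a 15% gel, matching histone amounts, and cut out 10 to 20 kDa.
- Destain, propionylate twice near pH 8, wash well, and digest overnight with about 100 ng trypsin. Use triethylammonium bicarbonate throughout, since ammonium bicarbonate consumes both reagents.
- Extract with 50% then 100% acetonitrile, omitting formic acid, which impairs labeling. Concentrate and bring to 10 µl buffered at pH 8.5.
- Label with 3 µl of fresh 5% (v/v) phenyl isocyanate in acetonitrile for 90 minutes at 37 °C, then acidify and desalt. The in-solution recipe (1%, one hour) can leave gel extracts partly unlabeled. Handle both reagents in a hood.
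- Search with Arg-C specificity, N-terminal phenyl isocyanate, and variable lysine propionyl, acetyl, methyl plus propionyl, dimethyl and trimethyl.

In Skyline or EpiProfile, express each form as a fraction of its peptide's total signal, then calculate log2 pulldown over input for each pair. Check that labeling exceeds about 95% by also searching for unlabeled forms.

If you expect a scarce mark such as H3K4me3, target it by PRM so you get a reliable input value. Enriched marks may simply share a nucleosome with the real ligand, so test direct binding separately.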